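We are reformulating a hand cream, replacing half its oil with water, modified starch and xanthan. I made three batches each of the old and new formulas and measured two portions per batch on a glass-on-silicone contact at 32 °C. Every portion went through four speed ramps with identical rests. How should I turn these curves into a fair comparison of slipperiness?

Build four comparisons, one for each ramp. Rubbing and warmth can change a cream throughout the test, and a thickened, low-oil formula may lose more friction than a rich one. If you discard ramp 1 as running-in, the formulas could look equivalent despite differing when first spread. An overall average would also shrink that gap.

At each speed, average the two portions within a batch, keeping ramp numbers apart. Then take the mean and standard deviation across the three batches. Plot both formulas against log speed in four panels, paying attention to any low-speed friction peak. At that peak, calculate (μ₁ − μ₄)/μ₁ for each portion and compare the formulas' fractional drops.

Next, examine successive portions run on the same cleaned silicone. If the high starting friction comes back, permanent wear is not the explanation. If it occurs only on unused silicone, conditioning is likely, and omitting that ramp is reasonable.

This reasoning comes from food emulsions, so let those checks show whether your creams behave similarly.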